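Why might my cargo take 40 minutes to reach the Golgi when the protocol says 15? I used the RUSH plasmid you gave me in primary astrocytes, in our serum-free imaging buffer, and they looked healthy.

Forty minutes may be normal for your astrocytes, since protocol timings usually come from lines such as HeLa and vary with cargo. I'd check three things before accepting it.

1. The sample may be cool, which slows transport while leaving cells looking healthy. Measure the buffer near the cells, as an unheated immersion objective can draw off several degrees. Prewarm the objective and all solutions to 37°C.

2. Release may be slow. Use fresh biotin at 40 µM final, added as an equal volume of warm 80 µM solution so it mixes promptly. If you used avidin to prevent leakage, wash it out first.

3. The buffer may be limiting. Make sure it contains glucose and calcium, holds pH 7.4 (about 20 mM HEPES without CO2), and goes on just before imaging.

The quickest test is to release two coverslips in the incubator, one in culture medium and one in imaging buffer, then fix at 15 and 40 minutes using a pair for each time and stain for GM130. If both are fast, suspect the microscope temperature. If only the buffer is slow, image in phenol-red-free medium.

If both are slow, compare dim cells with bright ones, since overexpression can delay export, and run HeLa alongside. If HeLa is on time and dim astrocytes still lag, take 40 minutes as your baseline and image for 90.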